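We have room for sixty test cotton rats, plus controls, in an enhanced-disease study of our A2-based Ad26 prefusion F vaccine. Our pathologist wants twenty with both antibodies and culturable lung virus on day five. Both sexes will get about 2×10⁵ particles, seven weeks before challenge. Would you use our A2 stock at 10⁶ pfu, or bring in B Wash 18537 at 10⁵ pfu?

You are choosing between testing a defence with more of what it recognizes and testing it with something less familiar. If recognition brings almost complete protection, quantity makes little difference. An imperfect match can leave the weakest responders vulnerable, though how much so has to be learned for each system.

With this vaccine, almost any rat that seroconverts is protected against A2 in the lung. Sixty animals might give your pathologist one suitable specimen, or none. The rest could look reassuring while saying little about disease during breakthrough.

Bring in the B strain. Raising A2 from 10⁵ to 10⁶ pfu produces almost no breakthrough in seropositive rats, and it tends to increase alveolitis in vaccinated and control animals alike, clouding the very score you care about. B Wash 18537 at 10⁵ pfu does break through when vaccination sits at the edge of seroconversion, around 2×10⁵ to 6×10⁵ particles. Don't round up to 10⁶ particles, where cross-protection removes nearly all of it.

Check your lot in two- to threefold steps, aiming for roughly three quarters seroconversion. If 40% prove both seropositive and infected, fifty rats should supply about twenty, and your remaining ten places provide the margin.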